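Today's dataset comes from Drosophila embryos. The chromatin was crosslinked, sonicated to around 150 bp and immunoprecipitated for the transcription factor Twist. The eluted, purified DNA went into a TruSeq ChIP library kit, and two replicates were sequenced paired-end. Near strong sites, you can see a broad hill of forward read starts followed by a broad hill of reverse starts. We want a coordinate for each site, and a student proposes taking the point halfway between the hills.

The student is right, and we should be able to say why. Taking the midpoint assumes that the two strands' 5′ ends flank the protein. That assumption breaks down when libraries are made by tagmenting chromatin on the beads. Tn5 creates new ends, both strands turn up on both sides of the site, and longer fragments can be favored. In that case, you would want to remake the libraries by ligation.

Now look at how ours were prepared. That kit repairs and A-tails purified DNA, then ligates adapters to it. No transposase touched these samples. Our read starts mark sonication breakpoints on fragments that spanned the crosslink, so we go ahead with the ordinary analysis.

First, align the pairs, remove duplicates and look at the insert sizes. Keep the 5′ coordinate and strand of each read.

Second, choose strong peaks with a single isolated motif, and plot forward and reverse ends separately around it. Use both a 200 bp window and a 2 kb window, so that you see the center and any shoulders. Broad hills are normal, because sonication breaks DNA at varying distances from the protein. They should be separated by up to about one insert length.

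Third, measure that separation and call it d. Move each forward end right by d/2 and each reverse end left by d/2, smooth the combined signal and take its summit. Or do as our student suggests, and calculate (forward mode + reverse mode)/2.

Fourth, measure how far summits fall from isolated motifs and how well the two replicates agree. That gives you the tolerance for assigning a motif to a peak. Candidates closer together than this are reported as unresolved.

These libraries suit the question, and the halfway point is our estimate of where Twist sits.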